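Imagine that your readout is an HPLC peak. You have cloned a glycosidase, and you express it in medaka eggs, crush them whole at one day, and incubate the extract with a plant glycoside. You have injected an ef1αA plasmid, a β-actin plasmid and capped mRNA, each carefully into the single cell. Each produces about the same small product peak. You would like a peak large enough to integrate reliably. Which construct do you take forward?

You might say it makes no difference. But you have only learned how they behave in cytoplasm, and promoter and site interact. Put them in yolk, and you should expect mRNA to change little, β-actin to slip, and ef1αA to rise about three and a half times. The yolk syncytial layer may be responsible, although that is unproven.

Why were you taught to avoid the yolk? Because material there hardly reaches the embryo. Your column, however, detects product from enzyme made anywhere in the egg.

So take the ef1αA construct in a Ds backbone at 10 ng/µL, add Ac transposase mRNA at 100 ng/µL, and inject 2–4 nL into the yolk of one-cell eggs. A few more will die, so inject 25% extra. Hold them at 28°C for a day, crush them with their yolk, and use the cleared extract.

This ranking comes from limited reporter work. Check yours by running each construct at both sites and comparing peak area per unit of protein, after subtracting an uninjected blank.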